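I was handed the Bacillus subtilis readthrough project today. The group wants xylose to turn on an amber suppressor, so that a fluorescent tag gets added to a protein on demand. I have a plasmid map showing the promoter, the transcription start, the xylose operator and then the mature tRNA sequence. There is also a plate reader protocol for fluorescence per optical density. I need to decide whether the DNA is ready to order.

That operator lies inside the transcript, so my tRNA would start with foreign RNA. I am tempted to trust RNase P, but such an extension can kill suppression outright. Borrowing a native leader would be an untested guess.

I'll keep the operator and add a hammerhead ribozyme flush against the tRNA, its 5′ arm pairing with the tRNA's first few bases. It must cut exactly before the first nucleotide.

The evidence is slim and comes from E. coli, so I'll order active, dead and ribozyme-free versions and read each with and without xylose.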